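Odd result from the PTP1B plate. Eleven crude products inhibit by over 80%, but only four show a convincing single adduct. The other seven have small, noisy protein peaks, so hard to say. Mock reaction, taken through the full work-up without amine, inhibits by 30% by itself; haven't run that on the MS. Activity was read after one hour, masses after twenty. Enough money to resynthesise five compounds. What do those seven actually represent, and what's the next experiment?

My best bet is that the seven represent over-labelled or aggregated protein, so count them as unresolved. Multiple adducts spread the signal thin, and unfolded protein drops out of solution. Some could still be good hits that label cleanly at one hour and overreact by twenty. The mock's 30% also points to carryover, perhaps leftover acylating agent or something oxidising the catalytic cysteine.

Before spending anything, rerun all eleven with the mock, DMSO and an inactive crude, measuring mass and activity from the same incubations at one and twenty hours. Include a fivefold lower dose, and check the raw spectra for adduct ladders.

A single early adduct that tracks inhibition rescues a compound. Early ladders or protein loss, with a clean mock, suggest a promiscuous compound to drop. If the mock also destroys the signal, try it without any hydroxylamine quench, which some proteins tolerate poorly, or remove the leftover reagents by solid-phase extraction and retest. For inhibition without an adduct, try catalase for peroxide-driven oxidation and 0.01% Triton for colloids, keeping both out of the MS samples.

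Provisionally give four slots to the clean hits and the fifth to the best rescued compound, or keep the money if none qualifies. Check that an active-site inhibitor reduces labelling first, since PTP1B has other reactive cysteines.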